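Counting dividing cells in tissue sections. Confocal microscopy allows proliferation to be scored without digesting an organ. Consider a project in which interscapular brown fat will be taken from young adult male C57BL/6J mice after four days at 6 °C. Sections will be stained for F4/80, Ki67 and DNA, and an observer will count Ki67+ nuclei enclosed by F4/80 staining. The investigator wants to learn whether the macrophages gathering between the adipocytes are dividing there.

A sharp image can place a nucleus inside an F4/80+ cell, but it cannot make that marker specific. New macrophages do accumulate in this preparation. Most immune proliferation transcripts, however, belong to dendritic cells, and the monocyte-derived subset expresses Adgre1, the gene encoding F4/80. Whether these cells carry enough of the protein to be scored is not established, so a double-positive cell needs further identification. An isotype control cannot provide it, because staining of an unintended cell type would be real staining.

A workable approach is to pair the microscopy with single-cell RNA sequencing of matched tissue. Use Cd209a to find monocyte-derived dendritic cells, and high Irf8 with Naaa to find type 1 dendritic cells. Resident macrophages show Folr2 and Mrc1, whereas lipid-handling macrophages show Trem2 and Gpnmb. Map Adgre1 alongside Mki67 and Birc5, and ascribe cycling to the clusters bearing the proliferation genes.

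Label counts from the three-colour sections "F4/80+ myeloid cells", and do not cite them as the reason macrophages increase. Reserve the phrase "dividing macrophages" for cycling cells whose identity has been confirmed with additional markers.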